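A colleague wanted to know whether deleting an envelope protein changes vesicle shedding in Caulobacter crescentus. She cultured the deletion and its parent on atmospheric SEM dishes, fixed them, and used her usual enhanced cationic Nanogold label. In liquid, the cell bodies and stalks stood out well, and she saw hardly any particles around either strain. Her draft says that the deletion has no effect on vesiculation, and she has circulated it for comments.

These images cannot support that conclusion yet. Well-defined stalks do not prove that vesicles are detectable. Surface gold leaves vesicles poorly visible, so even a heavy shedder can resemble its parent.

She should repeat the preparation and add modified NCMIR staining, which builds up metal in membranes. Following enhancement, dishes are rinsed in pH 7.4 buffer containing 0.15 M cacodylate and 2 mM calcium chloride. Under a fume hood, they receive 20 minutes of 2% osmium tetroxide plus 1.5% potassium ferricyanide in the same buffer, 20 minutes of filtered 1% thiocarbohydrazide, and 30 minutes of 2% aqueous osmium tetroxide. A night in 2% uranyl acetate at 4 °C and 2 minutes in 0.4% lead citrate complete the stain. Water washes follow every reagent. She can then recount under 10 mg/mL glucose.

Because the evidence for this approach is limited to a different species, she should also image purified vesicles both ways and stain a cell-free dish for precipitates. A negative result becomes meaningful once the positive control is plainly visible.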